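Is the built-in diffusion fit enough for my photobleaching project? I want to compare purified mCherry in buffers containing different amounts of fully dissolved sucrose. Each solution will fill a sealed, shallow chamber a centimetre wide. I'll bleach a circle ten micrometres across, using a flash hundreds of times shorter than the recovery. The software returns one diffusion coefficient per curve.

Yes, provided you select the model for a circular spot.

A single coefficient can mislead when you compare free fluorescent protein inside nuclei. The compartment is small, molecules may travel appreciably during the bleach, and a slow minority, if there is one, can drag the fitted value down. Labs have reached different answers about that minority, which is why anyone working in nuclei should check each condition with a simulation of their bleach.

Your sample is purified protein in a uniform liquid. There is no chromatin, the walls are far from the spot, and hardly any movement occurs during your flash. Those are the conditions the simple formula assumes.

Subtract background, correct for imaging losses with a distant reference region, and enter the measured bleach radius, w. For a uniformly bleached disc, the result should be close to D = 0.224w²/t½, where t½ is the recovery half-time. Hold the temperature steady, since it affects viscosity. Run replicate chambers, use the built-in fit and report one D for each sucrose concentration.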